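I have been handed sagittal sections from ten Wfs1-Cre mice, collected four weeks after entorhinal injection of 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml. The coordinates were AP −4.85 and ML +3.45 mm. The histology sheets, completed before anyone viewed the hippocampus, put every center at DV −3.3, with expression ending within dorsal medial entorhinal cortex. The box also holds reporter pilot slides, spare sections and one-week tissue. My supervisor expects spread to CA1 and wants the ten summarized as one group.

I start with the placement records, because they decide what I should predict and whether I can pool. Every center is at DV −3.3, no injection extends ventrally, and the mapping was done without knowledge of the outcome.

The genotype alone would not have settled this. At the same AP and ML, an injection at −3.7 shifts tau toward the dentate gyrus and weakens CA1 labeling, even in Wfs1-Cre mice. A mixture of depths would have needed separate groups. These animals are all dorsal, so my supervisor's expectation is appropriate and I will analyze them together.

I expect tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate. The existing reporter slides will serve as my guide to where the axons end. I have no reason to request more surgery.

For the counts, I will use serial sections from about 0.9 to 3.2 mm lateral and outline CA1 and the dentate in each. A soma qualifies if its human tau signal is at least twice that of negative neurons in the same image. I will divide each subfield's count by its area and calculate CA1 density minus dentate density for every mouse. That gives me ten values, which I expect to be positive, although I cannot predict their size.

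Before calling the signal transfer, I will do the routine controls. The one-week tissue should show tau mostly within entorhinal neurons. The spare sections will go for in situ hybridization, since CA1 also expresses Wfs1 and could switch on any virus that strayed there. I expect only a small minority of tau-positive CA1 cells to contain transgene RNA.

Then I will plot the individual values with one group mean and confidence interval, and put the injection coordinates in the legend.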